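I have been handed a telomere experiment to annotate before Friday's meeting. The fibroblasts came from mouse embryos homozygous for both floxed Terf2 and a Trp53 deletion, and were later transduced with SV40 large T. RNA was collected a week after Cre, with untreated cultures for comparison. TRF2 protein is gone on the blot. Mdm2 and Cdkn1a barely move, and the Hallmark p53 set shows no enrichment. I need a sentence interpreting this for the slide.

Should I have expected induction? I would if large T were the only thing holding p53 back, because prolonged telomere uncapping can induce p53 targets despite that inhibition. But that requires a working p53 gene, and these embryos lacked both copies. There is no protein for the damage to activate, however long it lasts. The flat pathway agrees with the genotype, and the blot shows that TRF2 removal worked. The ordinary reading stands, so I will write, "As expected in Trp53-null cells, TRF2 deletion did not induce p53 targets."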